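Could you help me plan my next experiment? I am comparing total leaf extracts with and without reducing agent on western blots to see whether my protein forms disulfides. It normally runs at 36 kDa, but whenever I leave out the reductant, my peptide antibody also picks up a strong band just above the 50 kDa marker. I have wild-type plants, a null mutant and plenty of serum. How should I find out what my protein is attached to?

First establish that your protein is in that band. My leading suspect is Rubisco's large subunit, which runs there and can give extra nonspecific signal in unreduced samples, mimicking a reducible complex.

Load wild type and null side by side, each with and without reductant. Stain for total protein, probe, and align the images. The unreduced null lane matters most, since a blank reduced lane cannot validate it. If the band remains, it is not your protein. If it vanishes despite comparable Rubisco loading, pursue partners. This behavior has been little studied, so let that lane decide for your serum.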